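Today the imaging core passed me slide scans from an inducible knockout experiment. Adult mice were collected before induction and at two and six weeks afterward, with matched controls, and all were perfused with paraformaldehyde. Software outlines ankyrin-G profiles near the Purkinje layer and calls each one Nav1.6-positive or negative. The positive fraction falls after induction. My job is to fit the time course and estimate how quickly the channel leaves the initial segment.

A fitted curve would assume that the stain finds Nav1.6 equally well in every group. I don't know that. Paraformaldehyde or a mediocre antibody can leave occupied segments dark, more so in one condition, and a scanner inherits that error just as a human counter would. Switching to intensity and calling it a partial reduction would rely on the same doubtful signal.

I'll request fresh six-week knockouts and controls, fixed in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. I also need a better antibody, titrated until practically all control segments score positive. If the knockouts then match them, I may have no decline to fit.

The masks need changing too. With so much ankyrin-G in the granule layer, the software could be outlining other cells' axons. I'll anchor each region on the Kv1.2-positive pinceau, check that pinceaux survive induction, and compute the percentage enclosing a positive segment per mouse.

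Glyoxal's own contribution is uncertain. To learn that, I'd compare fixatives using one antibody and one landmark.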